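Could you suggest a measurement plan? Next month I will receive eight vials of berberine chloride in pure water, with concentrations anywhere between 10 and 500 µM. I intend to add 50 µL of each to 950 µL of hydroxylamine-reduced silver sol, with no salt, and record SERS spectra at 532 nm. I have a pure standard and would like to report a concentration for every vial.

Measure a dilution series from every vial. Your final concentrations span 0.5–25 µM, and berberine's signal on this sol peaks near 1 µM, so a single reading can fit two concentrations. First scan standards at 0.1, 0.5, 1, 5, 10 and 100 µM final. Then dilute each unknown in closely spaced steps, because a big jump can hide the peak. Add each dilution to fresh sol, keeping batch, proportion and timing constant. If the band area falls steadily from the first step, calibrate there. If it rises or stays flat, map the curve before reporting that vial.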